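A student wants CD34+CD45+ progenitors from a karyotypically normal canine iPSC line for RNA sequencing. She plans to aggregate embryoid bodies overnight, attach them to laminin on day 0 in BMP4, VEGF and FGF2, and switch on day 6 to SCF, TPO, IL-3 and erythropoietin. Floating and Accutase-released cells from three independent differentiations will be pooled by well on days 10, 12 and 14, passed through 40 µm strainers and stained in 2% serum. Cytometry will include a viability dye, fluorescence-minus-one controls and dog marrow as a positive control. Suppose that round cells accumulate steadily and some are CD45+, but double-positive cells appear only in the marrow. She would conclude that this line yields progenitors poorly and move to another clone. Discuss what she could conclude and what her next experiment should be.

Accumulating round cells, some carrying CD45, suggest that these cultures are making blood. Such cells presumably came from precursors, so the question is how those precursors could escape detection while the marrow stained correctly.

An antibody that fails to recognize dog CD34 is unlikely, because the marrow shows double-positive cells. The viability dye and fluorescence-minus-one controls address dead cells and gating, and single progenitors pass easily through 40 µm strainers. Poorly cross-reactive cytokines could reduce yield, particularly if the IL-3 is human, but continuing cell production argues against complete failure of induction. Accutase might damage the CD34 epitope, which untreated marrow would not reveal. However, it is relatively gentle, and floating cells collected separately before pooling would escape digestion, so this explains a total absence poorly.

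Timing is the larger gap. Marrow continuously replenishes its progenitors, whereas a differentiating culture may produce one brief wave. Cells emerging from hemogenic endothelium gain CD45 and then lose CD34 as they mature. The first harvest comes four days after the switch to a mixture containing IL-3 and erythropoietin, which encourages that maturation. Days 10 to 14 would be reasonable for human cells, but dogs develop faster, and their cells need not follow the same schedule. An early wave could leave exactly this picture, with CD45-positive myeloid cells and CD45-negative erythroid cells multiplying after the double-positive stage has passed. All three differentiations would miss it, and another clone might do the same.

She can therefore conclude only that double-positive cells were undetectable on the days sampled. There is a substantial risk that she would discard a productive line, although a missed early wave is plausible rather than certain. Her next experiment should keep this clone and protocol, with one change: sample floating and attached cells daily from about day 4 through day 10. A transient peak would set the harvest day for sequencing, while continued absence would make testing another clone more reasonable.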